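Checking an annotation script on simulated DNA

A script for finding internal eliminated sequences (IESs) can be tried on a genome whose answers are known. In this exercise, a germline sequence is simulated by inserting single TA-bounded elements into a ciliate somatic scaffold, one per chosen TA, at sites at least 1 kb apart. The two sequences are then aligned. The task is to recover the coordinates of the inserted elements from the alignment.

Most people would first realign each gap, consider its equivalent placements, and accept it if one TA-bounded deletion regenerates the scaffold. That is the correct procedure here.

In natural genomes, two elements sometimes flank a retained stretch too short to align. They appear as one insertion and fail this test, which is why failures are normally tried as double deletions. This simulation leaves a kilobase between elements, so such merging is excluded. Apply the ordinary filter and compare its output with the known coordinates. If any disagree, inspect gap placement and coordinate handling.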